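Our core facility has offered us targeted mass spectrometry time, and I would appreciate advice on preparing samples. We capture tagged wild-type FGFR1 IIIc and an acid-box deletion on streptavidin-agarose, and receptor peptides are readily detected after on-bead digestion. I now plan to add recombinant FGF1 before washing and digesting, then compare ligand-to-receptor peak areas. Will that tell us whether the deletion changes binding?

Those peak areas come from everything digested on the beads, including ligand attached directly to the resin. FGF1 can bind streptavidin-agarose strongly, which would blur differences between your constructs. Start with FGF2 instead, despite its higher basicity. Incubate 5 µg with each sample and with matched empty beads. Wash with buffer containing 0.3% Nonidet P-40, then thoroughly with PBS, and arrange detergent cleanup with the facility. Evidence for this choice is sparse, so verify that empty beads yield far less FGF2 peptide signal than wild-type beads before comparing constructs.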